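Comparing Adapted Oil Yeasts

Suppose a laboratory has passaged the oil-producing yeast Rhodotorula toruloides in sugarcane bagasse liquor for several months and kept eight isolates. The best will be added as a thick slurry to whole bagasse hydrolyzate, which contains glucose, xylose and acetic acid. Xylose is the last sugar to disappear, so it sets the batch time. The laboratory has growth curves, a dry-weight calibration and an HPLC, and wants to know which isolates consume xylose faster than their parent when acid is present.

The comparison needs both glucose-grown and xylose-grown inocula, because the two can rank strains in opposite orders. Growing everything on xylose gives tidy curves with little lag. In hydrolyzate, however, cells use glucose first and must then induce xylose metabolism under acid stress. If adaptation improved that transition, pre-induced cells will conceal the gain. Glucose-grown cells alone can likewise conceal a better induced rate.

1. Divide every strain, including the parent, between two defined media that differ only in containing 50 g/L glucose or xylose.
2. Harvest at the same growth stage with sugar remaining, since running out of glucose can lift repression. Wash without sugar and inoculate promptly at an optical density of 40–50.
3. Assay each inoculum in 60 g/L xylose with 0, 5, 10 and 15 g/L acetic acid, matching pH and aeration. The acid-free flasks distinguish better switching in general from acid-tolerant switching.
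4. Calculate q = xylose concentration consumed / (elapsed time × mean biomass concentration). Use one interval that begins at inoculation, so lag counts, and ends before any flask runs out of xylose. Record oil yield too.
5. Rank against the parent within each preculture. Divide glucose-grown q by xylose-grown q to obtain a switching index, where values near one mean the transition costs little. Test for a strain × preculture interaction before pooling.
6. If the orders conflict, follow the glucose-grown ranking for this process. The xylose-grown ranking applies where induced cells enter low-glucose liquor.
7. Confirm finalists in real hydrolyzate, including uptake per liter, since fast cells may grow poorly there.

Evidence for reversal is limited, comes from another yeast and leaves the mechanism unsettled. The paired precultures will show whether it occurs in this species.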